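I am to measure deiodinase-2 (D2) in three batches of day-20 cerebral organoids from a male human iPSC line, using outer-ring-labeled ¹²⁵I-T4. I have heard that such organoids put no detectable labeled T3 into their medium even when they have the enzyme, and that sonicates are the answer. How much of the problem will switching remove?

It removes the false conclusion that D2 is absent. Sonicates of such organoids make a few pmol T3 per mg protein per hour. It won't tell me what living cells make, since I am changing both the solution and T4's access to the enzyme. Intact tissue might retain T3, destroy it through deiodinase-3, or make very little. I get capacity in all three cases.

I'll harvest each batch at exactly the same age, wash, sonicate on ice and measure protein. My starting reaction will contain 50–100 µg protein, 0.5 µM T4, 10 nM unlabeled T3, 20 mM dithiothreitol and 100,000 cpm of freshly purified tracer in 200 µL. I'll check linearity over 1–3 hours at 37°C, alongside tissue-free blanks. Those matter because I expect about 1% conversion or less.

After chromatography, my rate is 2 × blank-corrected T3 fraction × 100 pmol ÷ (mg protein × hours).

I'll switch to sonicates and limit my claim to enzyme capacity.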